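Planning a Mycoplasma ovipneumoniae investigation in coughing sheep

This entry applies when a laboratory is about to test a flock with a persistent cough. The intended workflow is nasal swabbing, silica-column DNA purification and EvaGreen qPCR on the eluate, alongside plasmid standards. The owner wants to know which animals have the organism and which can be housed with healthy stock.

The plasmid standards contain no swab extract, so they can look perfect while sample wells fail. With QIAamp extracts and one EvaGreen assay, inhibition hides most infected sheep when only undiluted nasal DNA is tested.

**Action:** Swab the nasopharynx, about 5 cm deeper through the nostril. Test each extract undiluted and at 1:10 in PCR-grade water, using 2 µl per 20 µl reaction. Accept amplification with the correct melt peak in either well.

**Cause:** The inhibitor is unidentified. Nasal extracts contain more background DNA, but its role is unproven, and material from mucus, blood, dust or extraction reagents could equally be responsible. A 100-copy spike that amplifies in buffer but fails in extract demonstrates inhibition without revealing its source. The action is the same whichever explanation holds.

**Negatives:** Even deep swabs with dilution can miss about a quarter of infections. Run conventional 16S or nested rpoB PCR on nasopharyngeal extract, and sequence products to exclude a related mycoplasma. Keep animals away from healthy stock until this is done.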